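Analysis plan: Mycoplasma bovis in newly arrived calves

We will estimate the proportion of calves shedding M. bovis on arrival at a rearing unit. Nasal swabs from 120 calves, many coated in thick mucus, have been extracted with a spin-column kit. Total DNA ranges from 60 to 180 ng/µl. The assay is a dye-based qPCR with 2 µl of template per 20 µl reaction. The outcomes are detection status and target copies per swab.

Column-purified nasal extracts can retain enough inhibitor to make a positive sample read as negative. Testing only neat DNA could therefore understate shedding severalfold. This expectation rests on limited evidence from sheep, so we will check it in our calves.

Every extract will be run neat and at 1:10. Amplification with the correct melt peak in either well will count as positive. We will choose the working dilution by comparing the numbers of dilution-only and neat-only positives.

For double positives, we will calculate ΔCq as diluted Cq minus neat Cq, treating values clearly below 3.3 as inhibition. This summary cannot stand alone, because it omits completely suppressed samples. If ΔCq is near 3.3 and nothing is rescued, later batches will be run neat.

Inhibited samples will be quantified from the diluted well, multiplied by ten, after a spiked control excludes remaining inhibition. A subset including negatives will undergo independent PCR and sequencing.

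Results will be described as detectable shedding. Any claim about carriage will require nasopharyngeal sampling, since even diluted nasal extracts may miss most carriers.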